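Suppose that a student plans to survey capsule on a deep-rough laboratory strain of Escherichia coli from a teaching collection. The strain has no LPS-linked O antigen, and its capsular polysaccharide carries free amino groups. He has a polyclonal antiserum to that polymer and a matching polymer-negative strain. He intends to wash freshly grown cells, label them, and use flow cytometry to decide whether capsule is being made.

**1. How could a low reading arise even if capsule is made?**

The cytometer reports antibody bound to each cell after handling, so sample preparation shapes the reading. In deep-rough Shigella sonnei 53G ΔgalU, which also has an amino-bearing capsule, live cells stain feebly and variably with rabbit polyclonal Phase I antiserum. Cells fixed first stain strongly and specifically, while fixation after staining brings no recovery. Formaldehyde might hold loose capsule in place, or it might expose periplasmic polymer. The student's strain is similar enough that dim live cells would not demonstrate absence.

**2. What procedure should he start with?**

He should fix before the first wash. Following the Shigella recipe, he collects cells at OD600 0.5, dilutes them to 2 × 10^7 CFU/mL in 0.5% formalin in PBS, and agitates them overnight at room temperature. Next he washes them and adds antiserum for one hour at 4°C. Phase I serum is used at 1:5000, but his own needs titrating. He washes in PBS with 1% BSA, adds fluorescent secondary for one hour on ice, washes once more, and post-fixes in 4% formalin in PBS for 20 minutes on ice. His result is the sample's mean fluorescence minus the secondary-only mean.

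**3. What must he check before drawing a conclusion?**

The benefit is established for that Shigella strain and serum, and remains unproven for his. A live aliquot will show whether it carries over. The fixed polymer-negative strain and an unrelated antiserum should both give background readings. To claim a surface location, he also needs fixed cells to exclude an antibody against a periplasmic protein that stains permeabilized cells. He should make prefixed cells his main samples, and score the strain as making the polymer if they stain clearly above the negative controls.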